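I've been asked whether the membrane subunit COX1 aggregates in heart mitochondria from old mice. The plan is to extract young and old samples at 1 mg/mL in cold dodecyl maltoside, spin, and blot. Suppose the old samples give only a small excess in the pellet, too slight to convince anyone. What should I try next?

Less detergent might enlarge it, but I'd still be assigning an entire difference to one process. Anything else contributing gets counted too, and matters most when the real effect is small. Prussian Blue particles fade on entering neutral buffer, and that reversible pH response is easily booked as decomposition.

Old membranes might simply dissolve less readily, making me report aggregates that aren't there. I can only suspect that in heart, but COX2 pelleting from mild extracts of LONP1-depleted cells can be largely dispersed by sonication.

So I'll halve each extract and sonicate one portion before spinning, eight 5-second pulses on ice, checking that a known aggregate survives and VDAC dissolves. I'll compare pelleted shares with and without sonication, and argue for aggregation only if the age difference persists.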